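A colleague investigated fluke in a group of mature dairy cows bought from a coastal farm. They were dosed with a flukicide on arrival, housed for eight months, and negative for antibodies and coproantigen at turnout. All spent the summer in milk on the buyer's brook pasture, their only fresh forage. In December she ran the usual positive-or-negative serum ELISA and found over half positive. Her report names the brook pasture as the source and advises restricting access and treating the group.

Antibody positives arise two to four weeks after cattle swallow infective fluke cysts with herbage, and can continue while even a few parasites survive. In animals never treated, exposure during rearing can therefore apparently leave many seropositive years later. That is why a set of positive mature cows often says little about the land they now occupy.

In reviewing this report, I looked for any route by which coastal infection could account for the December results. The turnout tests close that route. The cows had been dosed, had stayed inside long enough for antibodies to wane, and went out with neither antibodies nor detectable antigen. Their later positives represent new infection, and there was no separate dry-cow field or cut grass to supply it.

A simple positive-or-negative result is sufficient here, and plotting antibody levels by age would not alter the decision. I approve the report as written. The farm should restrict access to the wet ground, arrange treatment compatible with milk production, and watch the bulk tank antibody trend.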